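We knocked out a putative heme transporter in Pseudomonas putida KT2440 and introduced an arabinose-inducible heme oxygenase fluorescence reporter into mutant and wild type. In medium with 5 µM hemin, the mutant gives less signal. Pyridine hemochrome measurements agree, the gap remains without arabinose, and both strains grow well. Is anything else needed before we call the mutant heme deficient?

Yes, you need to measure both strains without the reporter. Arabinose promoters can leak, and a little heme-degrading enzyme may shift mutant and wild type unequally. A mutant can pass all your checks yet have more heme than wild type once the reporter is gone, although how often is unknown.

Repeat the hemochrome assay on replicate empty-vector, uninduced and induced cultures, matching medium, hemin and harvest time. Normalize to biomass and compute R = mutant / wild type for each. Call the mutant deficient only if the empty-vector R is clearly below one.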